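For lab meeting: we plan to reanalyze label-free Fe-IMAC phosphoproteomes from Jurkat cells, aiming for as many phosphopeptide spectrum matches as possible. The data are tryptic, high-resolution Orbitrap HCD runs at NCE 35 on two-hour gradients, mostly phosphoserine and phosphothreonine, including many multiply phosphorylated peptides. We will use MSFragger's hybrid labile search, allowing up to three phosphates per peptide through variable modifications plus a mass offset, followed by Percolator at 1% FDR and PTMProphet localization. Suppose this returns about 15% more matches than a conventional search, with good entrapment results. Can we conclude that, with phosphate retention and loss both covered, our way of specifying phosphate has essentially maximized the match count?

The 15% gain tells us that the hybrid search beats the conventional one, and good entrapment results largely dispose of the worry that the gain is false matches. PTMProphet acts after identification, so uncertain localization need not reduce our count. Neither check, however, tells us how many spectra we missed. To claim a maximum, we need our search to predict the fragments these peptides actually produce, including when they carry several phosphates.

So let's draw a triply phosphorylated peptide. A variable modification predicts fragments that keep the phosphate, while a labile offset lets the precursor carry mass that the fragments have shed. If we reach three phosphates through two variable modifications and one 79.966 Da offset, we have covered retention and loss, but only one phosphate is treated as labile. At NCE 35, phosphoserine and phosphothreonine readily lose phosphate, and a fragment spanning several sites can lose two or all three. Our candidate then has the correct precursor mass, yet many of its predicted fragments are too heavy. Percolator is unlikely to rescue a peptide that scored too poorly to rank.

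Could short fragments containing no phosphosite identify it anyway? Sometimes they will, but they help least when the sites are spread along the sequence, and we have many multiply phosphorylated peptides. Moving more of the phosphate into offsets of 159.933 and 239.899 Da could recover those spectra. It would also shrink the enumeration of positional isomers, although we might lose matches that depend on retained phosphates. Which effect wins depends on the data, and a comparison with the conventional search cannot settle it.

We therefore cannot conclude that the count is maximized, because there is a real risk that our split between variable modifications and offsets leaves matches behind. We should search a few representative runs with the three-phosphate limit divided each possible way, through to offsets alone, allowing for the dehydrated fragments left by phosphoric acid loss. We then adopt whichever gives the most matches at the same entrapment-checked FDR.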